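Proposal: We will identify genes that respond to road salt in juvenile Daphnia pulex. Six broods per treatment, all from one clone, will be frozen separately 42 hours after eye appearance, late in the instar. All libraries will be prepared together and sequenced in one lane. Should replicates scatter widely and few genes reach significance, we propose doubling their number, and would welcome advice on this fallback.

Review: Batch effects are the obvious suspect, but a single preparation and lane leave little room for them. I am more concerned that elapsed time stands in for developmental state just before a major transition. Individuals approach such transitions at different speeds, and small differences in progress can change expression more than a treatment does.

Here the transition is the molt. Mixed phases would produce your scatter, and if salted broods lag, genes that rise before molting will look repressed by salt. Doubling the replicates would preserve that bias.

Precisely timed Daphnia broods in one instar can split into molt sub-stages that outweigh even predator cue and fall unevenly across treatments. Whether this happens with salt needs checking, so make reanalysis your first fallback. Overlay the premolt markers chitin synthase 1 (kkv) and neverland1 (nvd1) on a principal component plot of about 500 highly variable genes. Tabulate treatment against any sub-stages, and compare only where both treatments are replicated. Then score phase as the first principal component of the markers' variance-stabilized counts, and test `~ phase + treatment` against `~ phase` by likelihood ratio.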